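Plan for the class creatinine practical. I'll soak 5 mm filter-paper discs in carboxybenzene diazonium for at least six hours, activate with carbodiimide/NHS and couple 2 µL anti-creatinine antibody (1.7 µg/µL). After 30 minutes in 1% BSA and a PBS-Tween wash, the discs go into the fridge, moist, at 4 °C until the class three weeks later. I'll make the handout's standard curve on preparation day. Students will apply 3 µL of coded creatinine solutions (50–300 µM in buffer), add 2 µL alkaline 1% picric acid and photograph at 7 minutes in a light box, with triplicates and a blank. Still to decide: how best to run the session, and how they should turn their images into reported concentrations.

The standard curve will be three weeks older than the students' measurements, and the antibody could lose some activity in that time. However, there is no wash between sample and picrate, so all the creatinine stays on the disc and reacts, whether bound or not. Also, 3.4 µg of antibody offers at most roughly 45 pmol of sites, against 150–900 pmol of creatinine applied. The colour comes from the Jaffe reaction and depends little on capture. Refrigerated IgG usually keeps for weeks anyway, so the storage plan and handout curve can stand.

On the day, bring the sealed discs to room temperature, blot them as on preparation day, and make up fresh alkaline picrate to the same recipe. Give each pair three discs per unknown plus a buffer blank. Stagger additions by 30 seconds so that each disc is photographed at exactly 7 minutes, using the same camera, position, exposure and white balance as for the standards. Students need gloves and eye protection, and picrate waste should be collected and kept wet.

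For analysis, students should measure mean intensity in a fixed central circle in ImageJ, using the handout's colour channel and blank correction. They then convert each replicate with the curve and report the code, mean concentration in µM and standard deviation. Anything above the top standard gets diluted and repeated. Reveal the true values at the end.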